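Blocking a process often leaves a fraction running, and a fraction of something plentiful can be enough. Take colicin N, a protein that punctures bacteria after binding their surface sugars. Delete an enzyme supplying one sugar and puncturing continues almost normally. Possibly some receptor survives: even one percent of a million surface molecules would far outnumber a hundred colicins per cell.

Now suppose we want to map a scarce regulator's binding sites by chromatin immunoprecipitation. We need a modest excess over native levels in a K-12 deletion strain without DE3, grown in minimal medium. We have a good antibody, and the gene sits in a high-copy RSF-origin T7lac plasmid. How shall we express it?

Again one supply line is cut, while the source is abundant and the requirement small. The missing T7 polymerase matches the deleted enzyme, and transcription by the host probably provides the remainder. Native levels may be only a few hundred molecules per cell. Call the plasmid silent and you may underrate it enough to lose a week rebuilding it.

What colicin cannot teach you is that this remainder can have a dial. A high-copy T7lac plasmid can exceed native levels without T7 polymerase, and respond to IPTG. Doses may not transfer between proteins, so begin with the plasmid you own at 0, 3, 5, 10 and 15 µM. Blot equal total protein from cultures at OD600 0.6, alongside wild type, and crosslink at the lowest dose that gives your modest excess.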